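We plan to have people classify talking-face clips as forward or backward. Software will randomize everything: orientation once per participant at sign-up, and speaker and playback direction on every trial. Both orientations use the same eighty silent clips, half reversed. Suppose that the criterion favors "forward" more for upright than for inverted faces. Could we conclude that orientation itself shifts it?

Blinks influence these judgments, but identical footage gives both orientations the same blinks.

Your design does resemble a risky one, in which people decide whether something is normal while another conspicuous property alternates between normal and strange. They may start sorting by that property. With upright and inverted faces interleaved, upright ones can gain "forward" answers, probably because the two orientations get paired with the two keys. A product of the schedule then passes for a fact about perception.

That requires a person to encounter both orientations. Yours is drawn once at sign-up, so nobody has two orientations to sort or switch between.

So yes, given random assignment, a reliable difference would support an effect of orientation on criterion in this task. Run it as planned, compute each participant's criterion, and compare the groups with each other and with zero to see which one is biased.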